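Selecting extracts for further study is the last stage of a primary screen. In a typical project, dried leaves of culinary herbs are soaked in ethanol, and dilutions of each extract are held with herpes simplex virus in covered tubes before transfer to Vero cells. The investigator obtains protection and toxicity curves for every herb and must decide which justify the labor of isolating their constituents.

Protection alone is an unreliable guide. Most such extracts contain the chlorophyll derivative pheophorbide A, and traces can account for their whole effect on enveloped viruses, even when incubated unlit. Determine its mass fraction by calibrated HPLC at 650 nm and multiply by extract dose. Convert this concentration to expected protection using a pure-compound curve from the identical assay. Advance strongly protective, non-toxic extracts that significantly surpass expectation, diluting whenever the prediction nears 100%. Because laboratories report conflicting findings, use that curve to confirm that the pigment matters under your conditions.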